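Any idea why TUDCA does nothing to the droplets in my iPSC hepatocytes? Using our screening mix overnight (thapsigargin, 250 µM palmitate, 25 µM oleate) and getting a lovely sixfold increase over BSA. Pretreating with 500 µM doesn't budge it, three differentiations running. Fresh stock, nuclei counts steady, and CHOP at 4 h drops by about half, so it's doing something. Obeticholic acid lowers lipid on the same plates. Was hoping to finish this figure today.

My best bet is that TUDCA is working, but 250 µM palmitate masks the rescue. At that load, much of the lipid accumulates even without thapsigargin, and partial stress relief may not shift the rest.

- For today, check integrated droplet intensity and area per cell in your existing images, since counts can miss shrinkage. If those are flat, plot all three differentiations beside CHOP and obeticholic acid, and say that TUDCA reduced early CHOP without detectably lowering lipid at this load.
- Next, run 0, 50, 100 and 250 µM palmitate, since the threshold may vary with cells and BSA ratio. Rescue is likeliest at 0 to 50 µM. Keep the oleate, because thapsigargin alone gives little lipid. At each level, run fatty acids with and without thapsigargin to see what the stressor adds, each with and without TUDCA, added beforehand and kept throughout.
- If rescue still fails, titrate thapsigargin down. Check CHOP at harvest too, in case the protection fades.

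You can finish the figure today, but run the series before calling the lipid independent of ER stress.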